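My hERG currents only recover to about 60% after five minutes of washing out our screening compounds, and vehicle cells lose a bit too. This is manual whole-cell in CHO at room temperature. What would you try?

My best bet is slow compound washout on top of ordinary rundown. Compare recovery with time-matched vehicle cells: current still climbing at five minutes suggests slow washout.

- Lipophilic blockers linger in cells and tubing. Wash for 10 to 15 minutes at about 2 mL/min through short PTFE lines, using a fresh coverslip each time.
- Some blockers are trapped in closed channels, so keep pulsing to +20 mV every 10 to 15 seconds during washout.
- For rundown, use fresh internal with 5 mM MgATP, wait for a stable baseline and reject cells with drifting series resistance. Perforated patch is the fallback.

For screening IC50s, you don't need full recovery. Apply ascending concentrations to steady state, correct for vehicle rundown and finish with 1 µM E-4031 to define residual current.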